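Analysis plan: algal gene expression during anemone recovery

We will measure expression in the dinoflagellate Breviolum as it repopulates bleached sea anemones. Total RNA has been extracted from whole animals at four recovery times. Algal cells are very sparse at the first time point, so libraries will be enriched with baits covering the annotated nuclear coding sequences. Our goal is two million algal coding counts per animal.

The natural first choice would be to capture straight from total RNA libraries and trust the washes to remove rRNA. With a eukaryotic target, however, abundant multimapping rRNA may survive, leaving only 20-30% of algal reads countable, with the poorest yield in freshly bleached animals. We will therefore capture from poly(A)-selected libraries, anticipating roughly half. Transcripts without poly(A) tails fall outside this analysis.

Depth will equal two million / (algal-mapped fraction × coding fraction). Placeholders of 0.30 and 0.45 give about 15 million reads, to which we will add a margin for duplication. Baits will be screened against algal and anemone rRNA, and genes overlapping rRNA will not be counted.

The benefit of selection is not consistent across laboratories and needs verifying in this alga. The animal with the fewest symbionts will be sequenced first and mapped to a combined reference. We will record algal-mapped, coding, multimapping and rRNA fractions before filtering, since removing multimappers conceals repeated rRNA loci. Those measurements will set the final depth, and subsampling will show whether gene detection saturates.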